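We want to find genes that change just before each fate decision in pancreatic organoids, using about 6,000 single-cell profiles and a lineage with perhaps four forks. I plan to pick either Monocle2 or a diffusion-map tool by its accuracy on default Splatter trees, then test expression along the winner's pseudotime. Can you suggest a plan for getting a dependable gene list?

Your gene list depends on an ordering tool that Splatter alone could misrank. Its embedded branches often approach earlier segments, and Monocle2's pseudotime deteriorates as these short-circuits increase, while diffusion maps hold up. Whether the simulation, noise or embedding is responsible remains unsettled. On complex, sparsely sampled PROSSTT trees, the pseudotime ranking can flip.

Run both candidates on both simulators, matching bifurcation range and cells per branch. Tabulate pseudotime and branch accuracy at each bifurcation count. Then test your genes using a tool whose advantage survives both simulators at around four forks.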